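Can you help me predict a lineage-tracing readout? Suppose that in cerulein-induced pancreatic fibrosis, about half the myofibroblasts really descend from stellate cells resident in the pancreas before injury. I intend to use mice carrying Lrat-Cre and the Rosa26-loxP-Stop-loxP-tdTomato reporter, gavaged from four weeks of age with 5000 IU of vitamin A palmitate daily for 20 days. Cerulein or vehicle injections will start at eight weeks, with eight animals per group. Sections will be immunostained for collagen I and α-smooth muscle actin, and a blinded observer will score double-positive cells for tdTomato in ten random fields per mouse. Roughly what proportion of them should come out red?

Roughly half of the collagen I and α-smooth muscle actin double-positive cells should be red in the cerulein group, or somewhat fewer if stellate cell labelling is incomplete.

Vitamin A loading ends about a week before injury, and excision of the stop cassette is permanent and inherited. Labelled stellate cells therefore stay red as they activate and divide, even when they lose their retinoid stores and turn Lrat down.

Could labelled bone marrow cells inflate the count? They would have to express Lrat-Cre, enter the pancreas and become a sizeable share of the double-positive population. Lrat is not a general blood-lineage gene, and marrow recruits are overwhelmingly inflammatory cells, which your two stains exclude. Even if, for illustration, 10% of myofibroblasts came from marrow and a tenth of those were labelled, they would add just one percentage point.

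Vehicle mice should have few myofibroblasts to score, so your estimate will come from the eight injured animals, with their mean near 50%.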